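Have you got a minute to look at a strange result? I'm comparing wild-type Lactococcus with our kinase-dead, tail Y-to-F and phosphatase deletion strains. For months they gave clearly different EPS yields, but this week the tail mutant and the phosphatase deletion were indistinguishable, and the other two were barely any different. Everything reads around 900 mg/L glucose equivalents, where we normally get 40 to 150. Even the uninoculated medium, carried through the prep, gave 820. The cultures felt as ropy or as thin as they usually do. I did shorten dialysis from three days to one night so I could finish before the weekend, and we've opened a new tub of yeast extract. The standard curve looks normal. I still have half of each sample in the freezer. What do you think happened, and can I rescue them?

The short dialysis almost certainly left medium sugar behind, and yes, your samples should be rescuable. The 820 mg/L blank shows that the signal is mostly background, and normal ropiness suggests the strains haven't changed. The other candidate is mannan from the new yeast extract, which won't dialyse out.

Thaw a portion of each sample, including the blank, and dialyse at 4°C in your usual 10 to 14 kDa or smaller cutoff tubing against at least 100 volumes of water. Give it three days with two changes daily, and record volumes so you can correct for dilution. Then read the blank:

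- If it falls to its usual level, dialysis was the problem and you can use the new readings.
- If it stays high, suspect the yeast extract. Confirm by taking old and new lots through the full prep, then regrow using the old lot, a 10 kDa ultrafiltrate of the new one, or defined medium.

For an answer today, spin some blank through a 10 kDa filter, prerinsed to remove glycerol. Free sugar will appear in the filtrate, while mannan is retained.

Don't just subtract 820 from this week's numbers, because the cultures consumed sugar that the blank didn't. Next time, leave the bags dialysing over the weekend.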